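When has a treatment reached all its targets? In mouse interneurons, the genetic switch Htr3A-Cre can turn on a color marker while leaving intact the receptor currents it should abolish. Nobody knows why, and pooling the marked cells understates the receptor's importance.

In flies, a death gene can eliminate nearly all targeted neurons by adulthood, yet much of their material persists through development, possibly still instructing neighbors. Both treatments look complete by one measure while falling short where it counts.

**Exercise**

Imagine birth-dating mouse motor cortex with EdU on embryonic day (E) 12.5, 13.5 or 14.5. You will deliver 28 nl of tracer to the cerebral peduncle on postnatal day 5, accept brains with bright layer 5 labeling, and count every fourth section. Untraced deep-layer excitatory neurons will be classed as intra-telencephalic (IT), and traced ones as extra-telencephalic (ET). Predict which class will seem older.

**Solution**

One visible success is being taken as proof of full coverage. Targets left untouched then get counted as something they aren't. Bright layer 5 offers the same false comfort as the color marker or the adult fly, and untraced non-IT neurons would swell the IT count.

Analogy cannot say which birthdays are affected. In somatosensory cortex, such injections label mostly E13.5 neurons and miss the non-callosal E12.5 cohort. Suspect, therefore, that IT neurons will seem older in motor cortex too, possibly reversing the real sequence.

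To find out, identify them positively through their immature callosal axons, before pruning. Saturate the corpus callosum on day 5 with 0.5% fluorescent cholera toxin B, starting with two 460 nl sites and piloting coordinates for this area. Verify filling, then score the other hemisphere on day 10. If the suspicion holds, E12.5 neurons should stay unlabeled by both routes, and belong in a separate category.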